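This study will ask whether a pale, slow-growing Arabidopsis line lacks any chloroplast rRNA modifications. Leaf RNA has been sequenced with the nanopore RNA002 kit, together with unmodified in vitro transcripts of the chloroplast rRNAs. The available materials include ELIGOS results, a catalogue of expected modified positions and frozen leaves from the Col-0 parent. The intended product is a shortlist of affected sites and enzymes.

The primary rule is that an absent call will count as evidence only where that same site is detectable in Col-0. Comparison with the catalogue alone would mistake blind spots for losses, while excluding whole chemical classes would conceal real changes. For example, RNA002 with ELIGOS normally detects E. coli 23S m6A2030 but not the chemically identical m6A1618. Findings across laboratories are mixed, and that pattern cannot be assumed for chloroplasts, so the analyst must verify detectability locally.

1. Col-0 RNA will undergo identical preparation, sequencing and analysis to define the detectable sites. This calibration will be repeated after any change of chemistry, basecaller or detection program.

2. Initial calls will require an adjusted P of at most 0.00001 and an odds ratio of at least 2.5, calculated as (native errors / native correct calls) / (control errors / control correct calls). Both cutoffs will be tuned on known Col-0 sites.

3. Each site will be assessed with about five flanking nucleotides on each side, because signals spread. Adjacent calls will not be claimed as new modifications, even when callers agree.

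4. An uncalled site will be classed as undetermined if Col-0 also lacks it or coverage is inadequate. It will be shortlisted as a candidate loss or reduction if it is called in Col-0 and well covered in the pale line.

5. Error rates will be compared at shortlisted sites. Agreement with the transcript will support loss, an intermediate value will suggest partial modification, and agreement with Col-0 will suggest a threshold artefact. Rates will be treated as semiquantitative.

6. Responsible genes and promoters will be examined where known. Confirmation will use a site-specific assay, such as oligonucleotide mass spectrometry, with knockout and complemented lines where available.

7. Undetermined sites of interest will be assessed separately by mass spectrometry or, for m5C, CHEUI.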